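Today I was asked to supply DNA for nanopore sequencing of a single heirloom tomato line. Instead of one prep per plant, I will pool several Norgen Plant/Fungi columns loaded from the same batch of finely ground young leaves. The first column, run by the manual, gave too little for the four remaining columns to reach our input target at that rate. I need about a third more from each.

Most people would extend the 65°C incubation to release more DNA. With this CTAB kit, though, heating can lower recovery, possibly by freeing polysaccharides that obstruct binding to silica. I will instead lyse for ten minutes at about 25°C, expecting roughly 1.5 times the yield from young tomato leaves and perhaps a higher A260/A230. The evidence is narrow and does not cover nanopore libraries, so I will run one column with the same powder mass and check fluorometric yield, purity and fragment length before committing the others.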